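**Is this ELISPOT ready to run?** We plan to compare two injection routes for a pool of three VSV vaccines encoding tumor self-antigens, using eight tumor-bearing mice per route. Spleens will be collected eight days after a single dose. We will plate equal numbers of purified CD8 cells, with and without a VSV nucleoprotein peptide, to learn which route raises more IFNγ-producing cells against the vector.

**Best answer:** Many would worry about NK cells contributing IFNγ spots, but purifying the CD8 cells takes care of that.

A subtler question is your single early harvest. A date chosen for quick responders makes slower ones look incapable. This happens with VSV-encoded self-antigens: at the reduced dose in a pool, a response can be undetectable ten days after the last injection yet positive at thirty, so nobody should drop an antigen on an early blank.

That error, however, requires a response slower than the one that set the schedule. Your peptide belongs to VSV itself, and the antiviral CD8 response peaks around days 7–10. You are measuring the very response that this timing was meant for.

Run it as written. Harvest on day 8, subtract the unstimulated spots, and compare the routes by net spots per million CD8 cells.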